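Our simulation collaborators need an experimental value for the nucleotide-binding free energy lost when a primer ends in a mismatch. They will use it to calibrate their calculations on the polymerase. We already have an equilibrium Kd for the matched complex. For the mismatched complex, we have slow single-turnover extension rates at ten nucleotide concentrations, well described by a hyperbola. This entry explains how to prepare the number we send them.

1. Keep the rate midpoint out of the energy calculation. Even when release greatly outruns chemistry, it can overstate the net Kd, possibly because a loosely bound second nucleotide promotes reaction. A tenfold error adds about 1.4 kcal/mol to the apparent penalty.

2. Obtain the mismatched net Kd independently. Titrate enzyme bearing a harmless closure-sensitive fluorophore, with excess dideoxy-terminated DNA to prevent extension. Begin far below the rate midpoint, and correct for dilution and inner-filter absorption.

3. Collect stopped-flow series with both dideoxy and 3′-OH primers, because removing the hydroxyl may itself shift binding.

4. Fit these data and the raw extension time courses globally by numerical integration, so that one mechanism explains both binding and product. Try a nucleotide-activated branch only if a gap remains. That mechanism has been inferred for only one system.

5. Calculate ΔΔG = RT ln(Kd,mismatched/Kd,matched), using net constants obtained with the same primer type and conditions. Otherwise, the difference includes more than the mismatch.

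6. Send the uncertainty and primer type with the value, so that the right complex is simulated.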